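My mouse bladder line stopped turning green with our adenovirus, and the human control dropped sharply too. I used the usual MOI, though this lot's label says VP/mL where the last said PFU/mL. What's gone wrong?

You're almost certainly adding too little infectious virus because the units changed. VP counts all physical particles, while PFU counts only those that form plaques, and a typical prep has about 10 to 100 VP per PFU. An MOI of 50 calculated from VP could therefore be just 0.5 to 5 PFU per cell. That would dim the human control and could lose the mouse line altogether, since many mouse lines have little of the CAR receptor and need higher doses.

Check the certificate of analysis or ask the supplier for this lot's infectious titer, then recalculate. If there isn't one, titer it on HEK293 cells by hexon staining, which takes two days, or by plaque assay or TCID50, which take about 10 to 14 days. These methods give different numbers, so include the old lot if you have any.

To get going meanwhile, infect both lines at 1, 10, 30 and 100 times the amount you just used, and read GFP at 24 and 48 hours, ideally by flow. Infect in a small volume of medium with 2% serum for two hours, then top up. If both lines return to their usual brightness somewhere in that range, you have your explanation and a working dose. Keep the stock below about a tenth of the infection volume so the storage buffer doesn't harm the cells.

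If the human control is still weak at 100 times, suspect a poor prep or one damaged by shipping or repeated thawing. A ratio well above 100 VP per infectious unit would support that, and I'd request a replacement or amplify fresh virus from a trusted stock. If only the human line recovers, thaw an earlier passage of the bladder line, as CAR expression can drift.

Store the lot in single-use aliquots at −80 °C, and put both titers on the box and in your dilution spreadsheet so the next lot doesn't catch anyone out.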